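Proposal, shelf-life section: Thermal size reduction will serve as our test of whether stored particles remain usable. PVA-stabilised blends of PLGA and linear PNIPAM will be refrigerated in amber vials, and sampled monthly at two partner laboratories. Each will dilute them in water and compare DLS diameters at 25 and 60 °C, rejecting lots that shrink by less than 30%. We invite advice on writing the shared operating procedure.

Review: A pass mark assumes that the number belongs to the sample. Here it comes from a structure that forms during the test itself, and such structures can preserve the pace of their formation instead of settling to one equilibrium. The operator's settings then become part of the result.

These blends seem to fragment near 32–35 °C, and end up smaller when they cross that range quickly, perhaps because more globules start to grow at once. A laboratory that heats gently could see less than a tenth of the diameter disappear, while its partner sees about half. Good lots would be discarded, and a change of programme midway through the year could pass for ageing.

The procedure must therefore fix the heating rate, because it sets the hot size and a longer hold in water won't cancel the difference. Specify an uninterrupted rise from 25 to 60 °C at one rate that both sites can achieve in the cuvette, at least about 10 °C/min. Use the same concentration throughout, with five readings cold and five after roughly 30 seconds hot. If you also wish to track the transition temperature, give it its own stepped run. Apply the 30% limit only to jump results, and print the achieved rate, weighting, medium and time since heating on every certificate.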